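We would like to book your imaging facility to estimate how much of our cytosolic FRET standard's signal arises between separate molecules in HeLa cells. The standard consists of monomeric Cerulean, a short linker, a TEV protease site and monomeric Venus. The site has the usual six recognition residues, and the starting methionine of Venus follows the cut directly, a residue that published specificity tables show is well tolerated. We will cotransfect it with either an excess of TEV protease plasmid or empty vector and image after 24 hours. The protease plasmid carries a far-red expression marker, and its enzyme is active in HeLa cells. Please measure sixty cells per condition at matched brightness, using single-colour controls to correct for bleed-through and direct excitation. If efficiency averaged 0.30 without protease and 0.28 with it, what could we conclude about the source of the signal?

A drop from 0.30 to 0.28 would seem to say that almost all the transfer occurs between molecules, since cutting the tether should remove only the internal part. That reading needs the two fluorophores to have actually parted, and it also has to be physically plausible.

Cerulean and Venus transfer energy over about five nanometres. At ten micromolar, freely diffusing molecules sit roughly fifty nanometres apart and would give an efficiency below one percent. Reaching 0.28 by proximity alone would take something approaching millimolar Venus, far above ordinary expression. Association could bring them closer, but both are monomeric variants. Your single-colour controls address bleed-through and direct excitation, and matching brightness limits differences in concentration. Nor is the released Venus likely to be rapidly destroyed, since methionine is generally a stabilizing first residue, and losing acceptor would lower the efficiency anyway.

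What shows that this particular standard gets cut? The far-red marker reports protease expression, and activity in HeLa cells shows that the enzyme can cut an accessible substrate. The specificity tables tell us that methionine is acceptable after the bond, but they say nothing about room around it. Your site lies between two bulky barrels, with a short linker on one side and no added spacer on the other. Their flexible ends may provide enough slack, or the protease may be largely excluded. If only about seven percent of molecules were cut, purely internal transfer would fall from 0.30 to 0.28. Sixty cells would measure that small change more precisely without explaining it.

I would therefore not take those numbers as evidence of transfer between molecules. I would strongly expect poor cleavage and a mostly internal signal, although the images alone could not establish either. Before booking, run an anti-GFP blot on both conditions, lysing directly in hot SDS so that cutting cannot continue in the tube. Once the band near 55 kDa gives way almost completely to products near 27 kDa, we can use the remaining signal for your estimate.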